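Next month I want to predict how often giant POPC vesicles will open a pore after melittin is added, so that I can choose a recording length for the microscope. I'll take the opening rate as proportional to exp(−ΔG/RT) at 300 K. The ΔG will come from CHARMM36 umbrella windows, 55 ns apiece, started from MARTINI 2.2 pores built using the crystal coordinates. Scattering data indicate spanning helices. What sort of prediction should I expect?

Building from the crystal coordinates means a kinked secondary structure assignment, and that choice will end up inside my exponential. It sets starting structures that atomistic windows of roughly 50 ns don't erase. In cholesterol-free POPC, I should expect a nucleation free energy some 25 kJ/mol higher than a continuous helix would give. RT is about 2.5 kJ/mol, so with the same prefactor my predicted openings would be rarer by exp(10), or about four orders of magnitude. I should also expect a metastable pore only from the helix. Either profile would look converged and give me no warning.

Different labs get different results here, so I can't just subtract 25. I have to measure the gap in my own setup.

First, since the scattering indicates spanning helices, I'll make a continuous helix my default. That means 60° proper dihedrals with force constants of 400 kJ/mol over the whole backbone, including the end residues. The kinked assignment frees those as well as the hinge, so changing just the hinge would be a different comparison.

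Second, I'll prepare the kinked version in the same membrane by the same procedure, with three independent replicas per assignment.

Third, I'll backmap, run 50 ns, and record the number and shapes of the peptides lining each pore. I expect mostly spanning peptides from the helix, and a mixture of spanning and U-shaped ones from the kink.

Fourth, I'll compute both profiles even if the open pores resemble each other, since the windows on the way there also count.

Finally, I'll convert each ΔG to a rate separately. An imposed helix may persist and understate the cost, so the faster rate isn't automatically the true one. If the profiles agree within replica error, I'll plan around the helix. Otherwise, I'll report both rates as dependent on preparation and plan recordings to cover both fast and slow opening.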